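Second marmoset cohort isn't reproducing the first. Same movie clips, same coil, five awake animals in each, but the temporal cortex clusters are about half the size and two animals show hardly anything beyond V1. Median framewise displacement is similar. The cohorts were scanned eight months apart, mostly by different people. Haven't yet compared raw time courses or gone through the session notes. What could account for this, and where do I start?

My best bet is that the second cohort watched less. Drowsy marmosets keep still, so displacement won't reveal it, and temporal responses depend more on engagement than V1 does. Different handlers could easily have changed acclimation, rewards or session timing. Next come lower temporal SNR from coil placement, a failing element or protocol drift, then differences in display, audio, timing or preprocessing.

Start with the session notes and any eye videos, looking first at the two weak animals. Then run both cohorts through one pipeline, compare scan headers, and plot temporal SNR and raw time courses in V1 and temporal cortex.

Normal SNR with responses that fade or track eye closure suggests arousal, so keep only eyes-open blocks and use shorter, rewarded runs. Low temporal lobe SNR calls for checking individual coil channels on a phantom, then repositioning and reshimming. Shifted responses suggest trigger errors or playback lag, which corrected onsets may rescue.

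Compare percent signal change per animal in independent ROIs, using equal amounts of data, because cluster size can halve with a modest sensitivity loss. With five per cohort, those two animals could explain the whole gap.

If nothing emerges, rescan one good original animal and both weak ones with the same operator and an eye camera. If the original has also weakened, suspect the setup or handling.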